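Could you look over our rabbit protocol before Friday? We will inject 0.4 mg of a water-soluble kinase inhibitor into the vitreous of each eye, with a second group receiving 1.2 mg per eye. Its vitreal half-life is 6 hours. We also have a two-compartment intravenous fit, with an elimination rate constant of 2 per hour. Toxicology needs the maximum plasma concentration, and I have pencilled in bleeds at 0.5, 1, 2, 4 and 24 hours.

Your peak could fall in that twenty-hour gap. Drug can linger between vitreous and blood, and a model without that stage may overstate the maximum roughly twofold. Here is my plan.

1. Fix k1 at 0.116/h, along with your intravenous rates and volume. Start the vitreal amount A at 0.8 or 2.4 mg, counting both eyes.

2. Simulate k1·A entering the central compartment directly. Repeat with a transit amount B, where dB/dt = k1·A − k2·B and the central input becomes k2·B. Try k2 values of 0.039, 0.116 and 0.35/h. The middle value gives a peak around 9 hours.

3. Add bleeds at 6, 9, 12, 15, 18 and 36 hours. Keep the early ones, because labs report differing timing and your inhibitor might appear promptly.

4. Confirm that exposure is proportional to dose, then fit a single k2 to both groups' plasma results.

5. Overlay both models on the observations to check whether the delay applies. Judge by shape, since their total areas are identical. If k2 far exceeds k1, use direct transfer.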